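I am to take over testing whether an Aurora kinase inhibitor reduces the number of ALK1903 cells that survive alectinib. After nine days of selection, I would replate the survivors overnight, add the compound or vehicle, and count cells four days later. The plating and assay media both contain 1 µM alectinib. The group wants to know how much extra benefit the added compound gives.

Replating persisters makes me think of how slowly their ALK phosphorylation returns after alectinib is withdrawn. That would matter if I were using drug-free medium and claiming that the target was active again. Here alectinib is deliberately present throughout, and my question concerns adding something to it, so no washout check is needed.

I will match solvent across wells, divide the combination counts by those for alectinib plus vehicle, and report the reduction as the compound's added effect under continued ALK inhibition.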